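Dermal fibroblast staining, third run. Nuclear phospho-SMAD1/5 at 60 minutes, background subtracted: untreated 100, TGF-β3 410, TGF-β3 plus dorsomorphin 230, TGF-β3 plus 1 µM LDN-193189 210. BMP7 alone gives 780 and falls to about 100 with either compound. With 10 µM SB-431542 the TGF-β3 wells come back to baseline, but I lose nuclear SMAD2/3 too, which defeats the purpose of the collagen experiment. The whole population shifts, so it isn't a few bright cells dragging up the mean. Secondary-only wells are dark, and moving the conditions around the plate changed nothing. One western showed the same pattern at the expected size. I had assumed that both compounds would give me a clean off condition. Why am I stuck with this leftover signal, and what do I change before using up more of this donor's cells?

The leftover signal is most likely real. TGF-β signals to SMAD1/5 through ALK5 activating ACVR1, and doses of these compounds that abolish a BMP response only partly block this route. One unproven explanation is that inhibited ACVR1 still presents SMAD1/5 to ALK5. Underdosing is unlikely given your BMP7 result, and more LDN-193189 would start inhibiting ALK5.

Keep 1 µM LDN-193189 and add 0.125 to 0.25 µM SB-431542, since SMAD1/5 phosphorylation is more sensitive to ALK5 inhibition than SMAD2 phosphorylation is. Those doses come from mammary lines, so titrate in spare fibroblasts, including each drug alone. Choose the lowest dose that returns phospho-SMAD1/5 to baseline while preserving phospho-SMAD2. By qPCR at one to two hours, ID1 induction should fall and JUNB induction persist. Carry a low-dose SB-431542-only control into the collagen experiment.

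If signal remains, your antibody may also detect phospho-SMAD3, whose tail closely resembles that of SMAD1/5:

- Run leftover lysates well down an 8% gel, alongside lanes probed for phospho-SMAD3. SMAD3 runs near 52 kDa and SMAD1/5 near 60 kDa.
- If the leftover band aligns with SMAD3, switch antibody clones and validate the staining, or verify inhibition by western instead.
- If it aligns with the BMP7 band or remains ambiguous, knock down SMAD3 and SMAD1/5 separately, using about 20 nM siRNA for 48 to 72 hours. See which removes the residual staining.

If no dose separates the branches, use combined SMAD1/5 knockdown for your collagen experiment, confirming that depletion is thorough and SMAD2/3 still responds.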